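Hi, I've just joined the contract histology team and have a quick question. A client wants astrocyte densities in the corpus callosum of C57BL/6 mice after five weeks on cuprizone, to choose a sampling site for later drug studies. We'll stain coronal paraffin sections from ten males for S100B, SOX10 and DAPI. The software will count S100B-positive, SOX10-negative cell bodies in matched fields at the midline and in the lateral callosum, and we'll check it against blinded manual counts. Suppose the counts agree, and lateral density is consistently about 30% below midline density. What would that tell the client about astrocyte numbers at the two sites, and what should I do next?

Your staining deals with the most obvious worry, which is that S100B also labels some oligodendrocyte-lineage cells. But what about the opposite error, astrocytes that have no S100B? SOX10 can only take cells out of the count, and a blinded observer overlooks an unstained cell just as the software does. Missing the same fraction everywhere would leave your comparison intact. Missing more at one site would create a difference that repeats in every mouse.

You could not work out from the design which of these applies. Experimental evidence, though limited, suggests that S100B tends to cover almost all GFAP-positive astrocytes at the midline, yet can miss as many as a third laterally under cuprizone. Equal populations could therefore give roughly the result you describe. The shortfall in your own mice may be smaller, and counting GFAP-positive cells that lack S100B would show how large it is.

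The result would show fewer S100B-positive, SOX10-negative cells laterally, with a real risk that the marker explains the gap. Add GFAP on spare sections from the same blocks and recount both sites, accepting SOX10-negative cells with either label, before reporting any difference in astrocyte density.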